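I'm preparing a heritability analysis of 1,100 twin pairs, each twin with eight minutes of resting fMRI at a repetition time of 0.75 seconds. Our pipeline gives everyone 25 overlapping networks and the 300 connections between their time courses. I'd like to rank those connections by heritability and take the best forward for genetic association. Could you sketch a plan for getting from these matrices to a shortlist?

Your 300 connections rest on just 25 time courses, each summarising a whole network. Such networks probably combine temporally distinct subcomponents, and merging them can create spurious edges that differ between people. Your twin model would treat those as real traits.

Rebuild the matrices first with stochastic PROFUMO (sPROFUMO). In large cohorts, even briefly scanned ones, 100–150 modes yield sparser and far more consistent connectivity. The broad networks remain, joined by overlapping modes for their subcomponents.

1. Run 25, 100 and 150 modes, with roughly 5 mm FWHM smoothing, matched cortical and subcortical smoothness, and no subject-level SVD reduction.
2. Verify that the extra modes exist by counting those neither empty nor artefactual, for the group and each twin. Classic PROFUMO can discard all but around 40, and changing version may not be enough. Subject-to-group map correlations below 0.1 suggest noise, while those above 0.99 suggest reversion to the prior.
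3. Match maps one to one to the 25-mode reference. Retain matched modes, additional modes and all their edges.
4. Estimate Tikhonov-regularised partial correlations, beginning with 0.01, and take z = atanh(r). Assess consistency by correlating upper triangles between unrelated participants.
5. Look for blended signals. Weight the data by a coarse map, reduce to five components through subject then group PCA, concatenate, and apply temporal ICA. See which fit best matches each component, remembering that larger fits offer more candidates. Repeat with the other coarse time courses regressed out. A shift toward the coarse fit suggests the additional modes carry shared activity.
6. Select dimensionality by cross-validated prediction of a trait you won't otherwise analyse, keeping families within folds.
7. Re-estimate time courses by regression without the group prior, and confirm that split halves identify individuals. How much that prior inflates consistency is unknown, and heritability requires preserved individual differences.

Then fit your twin model to each edge and rank the estimates with their confidence intervals.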